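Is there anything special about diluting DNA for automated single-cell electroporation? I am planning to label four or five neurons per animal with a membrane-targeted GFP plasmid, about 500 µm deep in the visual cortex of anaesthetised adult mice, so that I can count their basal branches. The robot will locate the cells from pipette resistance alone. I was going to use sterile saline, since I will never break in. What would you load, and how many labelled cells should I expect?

Load potassium gluconate internal solution, even though you will not break in. In this preparation, pipettes containing saline or ACSF detect neurons but fail to label them. You would see convincing contacts all afternoon and then have no branches to count.

Make up 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add your plasmid at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, and pass the mixture through a 0.2 µm filter. Include the ATP and GTP, because which property of the solution makes the difference is unsettled.

With ordinary patch pipettes and untuned pulses, expect roughly one labelled neuron per six penetrations. Workable starting values for tuning are negative 0.5–2 ms pulses at 50 Hz for 0.3–2 s, delivering about 1–1.5 µA.

For four or five cells, allow up to about thirty penetrations with the complete internal solution, space them about 200 µm apart, and perfuse after 4–7 days.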